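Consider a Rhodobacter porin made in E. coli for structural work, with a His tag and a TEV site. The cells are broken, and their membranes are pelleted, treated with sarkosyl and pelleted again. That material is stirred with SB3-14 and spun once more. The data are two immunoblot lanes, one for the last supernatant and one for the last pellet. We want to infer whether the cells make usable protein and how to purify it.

A band in a pellet records solubility after every treatment the sample has received. It depends on how the cells made the protein, on the pretreatment and on the final detergent.

Write the extracted fraction as E = S/(S + P), where S and P are supernatant and pellet signals from equivalent loads. Misfolding can lower E. So can sarkosyl, which may render an extractable recombinant porin insoluble. One low value cannot separate these causes. Changing the final detergent leaves both in place, and success in Rhodobacter concerns a different membrane.

It follows that we must vary the pretreatment while holding the detergent fixed. Split total membranes, give one portion sarkosyl, and extract both with 1% SB3-14. Repeat with 5% Elugent. Blot all fractions, counting the sarkosyl wash so that losses there are visible. If E is clearly higher without sarkosyl, omit it. If recovery is good with it, retain it, as one would for many porins. Support for the effect is qualitative and slight, with no known concentration threshold.

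The detergent must also permit later steps. SB3-14 can disable TEV, so run a test digest in each candidate.

Omitting sarkosyl leaves inner membrane proteins for chromatography to remove, which gives the rest of the procedure. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl, EDTA-free protease inhibitors and 5% (v/v) Elugent. Mix overnight at 4 °C and clarify at 100,000 × g for one hour. Dilute the extract to 1.25% Elugent and recirculate it through nickel resin overnight at 4 °C. Wash in 0.25% Elugent with 30 mM imidazole, and elute at 250 mM. Add His-tagged TEV, dialyse to 10 mM imidazole overnight at room temperature, and keep the unbound fraction from a second nickel pass. Because Elugent is a mixture, exchange it for 0.45% (w/v) C8E4 by gel filtration.

Folding can now be assessed from oligomer size and the gel shift on boiling.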